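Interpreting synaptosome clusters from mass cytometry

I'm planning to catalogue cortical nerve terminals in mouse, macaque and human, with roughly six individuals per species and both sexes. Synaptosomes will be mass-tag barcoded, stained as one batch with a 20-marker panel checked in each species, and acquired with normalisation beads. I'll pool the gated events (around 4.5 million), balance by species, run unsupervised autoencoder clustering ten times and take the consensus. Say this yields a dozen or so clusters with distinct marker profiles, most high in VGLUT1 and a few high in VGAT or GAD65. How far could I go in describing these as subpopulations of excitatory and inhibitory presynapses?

Let's follow the material through. Homogenisation makes debris as well as terminals, while pelleting and fixation can stick particles together. Could those make our clusters? Barcode gating removes most cross-sample doublets, though it misses clumps formed earlier. We'd suspect an occasional cluster that is bright for everything or high in both VGLUT1 and VGAT, but clumping would hardly generate a dozen distinct, largely transmitter-specific profiles.

Next, tissue handling and permeabilisation alter epitopes, so could we be clustering individuals? Those shifts would have to rival the large contrasts between terminal types. Pooled staining and bead normalisation remove much of the technical variation, and donor-driven clusters would be obvious when we tabulate barcodes. Antibodies can also bind differently across species, which limits claims about species-specific types but leaves the excitatory and inhibitory labels meaningful.

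So we can reasonably describe these as marker-defined subpopulations of excitatory and inhibitory presynapses, provided each carries general presynaptic markers and recurs across individuals within a species. A VGLUT1 majority with a VGAT or GAD65 minority is what we expect from cortex. We should present the number of clusters as dependent on this panel, and their frequencies as those of recovered synaptosomes, leaving function and cell of origin to other experiments.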